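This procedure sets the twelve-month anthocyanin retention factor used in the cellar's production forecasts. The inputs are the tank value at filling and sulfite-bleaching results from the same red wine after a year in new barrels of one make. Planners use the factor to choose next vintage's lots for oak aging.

1. Calculate the anthocyanin coefficient of variation (CV) across individual barrels. This subtraction assay can give 30–50%, ten times the figure for phenols, so averaging a few barrels can mislead every forecast.
2. Pilot HPLC or the pH-differential assay on those samples before sampling further. Either may give 3–10%, but that advantage is unexplained and needs local confirmation.
3. Sample n = (t × CV/15)² barrels, taking the 95% t at n − 1 degrees of freedom. This fixes the aged mean within 15% and can require dozens with sulfite bleaching.
4. Carry the interval into the factor, because forecasts inherit its uncertainty.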